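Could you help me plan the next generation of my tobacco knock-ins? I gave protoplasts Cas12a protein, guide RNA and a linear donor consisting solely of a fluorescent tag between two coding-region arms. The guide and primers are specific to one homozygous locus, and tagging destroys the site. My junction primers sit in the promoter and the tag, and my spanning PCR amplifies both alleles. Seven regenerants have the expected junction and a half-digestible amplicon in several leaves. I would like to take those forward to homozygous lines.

Go ahead with those seven as probable heterozygotes.

This pattern is misleading when the transferred DNA carries the target's promoter, for example in a marker cassette. The donor can then recombine to create the junction and integrate anywhere, and fully resistant plants become the better bet. Your only transferred DNA is a tag between coding-region arms. It cannot supply the promoter primer's binding site, so the ordinary reading is appropriate.

1. Align the primers against the full donor sequence as a routine check, confirming that the promoter primer has no match.
2. Run the digests beside a starting-line control that cuts completely. Divide cut signal by total signal and confirm that each candidate is near 50%.
3. Record the junction sizes and sequence the products to check that the tag is in frame.
4. Bag the flowers, self all seven plants and keep each seed lot separate. Agreement among leaves is reassuring, although only offspring establish that the change reached the germline.
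5. Genotype about twelve seedlings per parent. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n offspring is 1 − 0.75^n, or 97% for twelve. Sow more if a family has unexpectedly few tagged seedlings.
6. Use a PCR specific to the original allele to find seedlings that lack it but retain the junction. Confirm by size or sequencing that their spanning product contains only the tagged allele. Expect about a quarter to qualify. A junction that segregates independently of the target lies elsewhere, as can happen when a donor copies flanking sequence from the target before integrating.
7. Check both ends by DNA blotting and long-range PCR, because one correct junction does not establish the structure of the other.

Then collect selfed seed from the homozygotes that pass, preferably keeping lines from at least two independent regenerants.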